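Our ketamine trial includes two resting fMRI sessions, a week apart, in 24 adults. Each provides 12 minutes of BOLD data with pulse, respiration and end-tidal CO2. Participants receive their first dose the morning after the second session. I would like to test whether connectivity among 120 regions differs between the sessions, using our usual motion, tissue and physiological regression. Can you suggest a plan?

Both sessions take place before anyone receives ketamine, so your usual regression is a reasonable choice. Trouble arises when one scan is acquired under a drug that changes physiology or movement. Extra structured artefacts can then mimic increased connectivity, and removing noise with independent component analysis can reverse the predominant direction of change. That calls for parallel pipelines and a control for regressor count. Your contrast contains no drug exposure, so you can go ahead as planned.

1. Use the same nuisance model for both sessions, with 24 motion terms, white matter and cerebrospinal fluid signals, and your physiological regressors.
2. Filter the images and regressors identically, with a 0.01 Hz high-pass, and make your routine checks of head movement and recording quality.
3. Correlate the cleaned regional time courses and calculate atanh(r_session2) − atanh(r_session1) for every pair.
4. Test those differences across participants with false discovery rate correction.

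Describe anything you find as a change in BOLD connectivity between two pretreatment visits, and state how you cleaned the data.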